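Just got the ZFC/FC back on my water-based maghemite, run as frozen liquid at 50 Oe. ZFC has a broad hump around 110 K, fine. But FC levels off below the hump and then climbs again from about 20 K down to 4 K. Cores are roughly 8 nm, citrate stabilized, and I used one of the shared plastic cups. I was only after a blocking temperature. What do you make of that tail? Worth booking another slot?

I wouldn't book another slot just for the blocking temperature. The tail looks like a paramagnetic contribution, which grows as 1/T and shows up once the blocked particles' FC signal has flattened. It should have little effect at 110 K.

Report a ZFC maximum of about 110 K at 50 Oe, and mention the upturn. With a broad size distribution, the typical blocking temperature lies below that maximum. You can estimate the distribution from the temperature derivative of ZFC minus FC, and that subtraction also cancels any reversible paramagnetic signal.

The likely sources, in order, are:

1. Dissolved iron. Citrate pulls iron off the surface as paramagnetic complexes, especially during warm, acidic coating. Dialysis or a few washes in a 10 kDa centrifugal filter will remove them.
2. The shared cup. Residue from someone else's metal salt or complex can give the same shape, especially if your sample is dilute. Use a new cup next time.
3. Very small particles, including etched fragments, or loosely coupled surface spins. These can stay unblocked down to 4 K, and for your purpose there is nothing to fix.

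For now, fit the FC data below 20 K to a constant plus C/T, subtract the C/T term from both curves, and check that the hump stays put. A good fit and a matching contribution in the ZFC support this reading. To check for dissolved iron without the magnetometer, spin an aliquot through the filter and assay the filtrate.

Another slot is worthwhile only if the correction moves the peak appreciably or you need clean low-temperature curves for a paper. In that case, run washed particles in a new cup, with a water blank measured in that cup first. Freeze in zero field and stay below about 250 K so that the particles cannot move. A tail that survives all that belongs to the particles.

If you later need heating per gram of particles, get their mass from a 250 K magnetization curve, extrapolating the high-field line to zero field. An iron assay also counts the complexes and fragments, which barely heat.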